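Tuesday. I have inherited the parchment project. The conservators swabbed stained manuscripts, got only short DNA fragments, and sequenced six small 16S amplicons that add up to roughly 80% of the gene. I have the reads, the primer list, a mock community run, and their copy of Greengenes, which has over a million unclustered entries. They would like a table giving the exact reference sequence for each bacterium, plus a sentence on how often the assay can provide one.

Over a million entries, unclustered: that matters more than the 80%. Many will have near twins, and it takes only one twin differing solely in the unread fifth to spoil an exact call. My working guess should be that two entries in five are unique, where V4 would give one in five. I can't promise them mostly exact names. That guess also rests on a single panel and database preparation, so I need my own count.

First I'll tidy the reference and write down the rule: expand entries with up to three ambiguous bases, drop any with more, and collapse duplicates. Leaving duplicates in would push the rate down.

Then I'll run their primers against all of it in silico, tolerating two mismatches each. I must cut off the primers and trim to their real read length, or I'll credit the assay with bases nobody sequenced.

Next I'll bin entries that agree over all six regions, with "did not amplify" as a possible value. Entries that amplify and have a bin to themselves, divided by all entries, give me the number for their sentence. I'll recompute it adding one region at a time, to show what each buys. It describes the database, and the share among the manuscript bacteria could differ.

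For the table, I'll split reads by primer and fit one abundance vector per swab to all six regions by maximum likelihood. Each row will be a bin with its members listed. Picking one member would claim something the reads can't support.

Finally, the mock run gives me precision and recall. For each organism I'll also normalise its candidates' frequencies to q and calculate exp(−Σ q ln q), the effective number of candidates. If that falls from thousands to dozens, I still have dozens.

I should also ask whether genus names would do for conservation decisions, since those are much easier to deliver.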